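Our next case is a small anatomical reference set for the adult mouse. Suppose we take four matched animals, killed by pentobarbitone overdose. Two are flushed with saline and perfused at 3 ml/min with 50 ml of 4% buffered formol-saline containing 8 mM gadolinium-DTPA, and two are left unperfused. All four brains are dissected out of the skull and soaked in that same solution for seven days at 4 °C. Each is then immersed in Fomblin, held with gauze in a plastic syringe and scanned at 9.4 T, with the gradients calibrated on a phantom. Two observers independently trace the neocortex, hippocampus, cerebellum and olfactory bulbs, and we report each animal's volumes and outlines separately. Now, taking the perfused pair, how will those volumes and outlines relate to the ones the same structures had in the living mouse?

Your phantom establishes that the scanner measures the specimen correctly, and your two observers establish that it can be traced consistently. Neither tells you whether it kept its living shape.

The main risk is removal from the skull. Perfusion firms the brain, but it remains soft and incompletely fixed at dissection. The olfactory bulbs sit in tight recesses, tethered through the cribriform plate, and the cerebellar paraflocculi lie in bony pockets, so both are easily torn or left behind. The cortex can be nicked as bone and dura lift away. Once unsupported, the brain can settle, the bulbs can splay and the cerebellum can shift, with gauze adding local pressure. Displacements of only 0.1 to 0.2 mm would span several voxels in a high-resolution scan and are a sizeable fraction of a cortex roughly 1 mm thick. Changes of that order are likely even with careful handling.

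Death and fixation also alter size. Blood and cerebrospinal fluid pressure disappear, the ventricles tend to collapse, and a week in fixative with added gadolinium salt shifts tissue water. Just 2 to 3% linear shrinkage removes roughly 6 to 9% of volume, and regions need not change equally. Comparison with the unperfused pair cannot reveal the full error, because they undergo the same extraction and soak.

Expect the perfused brains to be recognisable, and probably better preserved than the unperfused ones, but not faithful copies of the living anatomy. Volumes will probably be somewhat smaller, by uneven amounts, with the worst outline errors and possible tissue loss in the bulbs, cerebellum and cortical surface. The hippocampus should fare best, though ventricular collapse can shift it. Report these as excised, fixed-brain measurements. For a reference closer to life, soak and scan within the skull, and scan the same animals alive first to measure the remaining change.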